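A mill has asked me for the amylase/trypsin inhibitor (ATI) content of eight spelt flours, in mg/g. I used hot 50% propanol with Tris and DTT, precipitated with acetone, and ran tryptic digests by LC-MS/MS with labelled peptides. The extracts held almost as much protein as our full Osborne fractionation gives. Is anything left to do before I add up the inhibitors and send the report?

Those sums would probably understate ATI, particularly 0.19, 0.53 and WASI. These salt-soluble proteins are too small a share of flour protein for bulk yield to reveal their loss, and propanol offers no expected gain in CM types.

Extract a fresh 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes each at room temperature. Vacuum-dry the pooled supernatants, then redissolve, add standards, reduce, alkylate and digest. Findings vary between laboratories, so compare both preparations on replicate spelt samples, inhibitor by inhibitor, before reporting.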